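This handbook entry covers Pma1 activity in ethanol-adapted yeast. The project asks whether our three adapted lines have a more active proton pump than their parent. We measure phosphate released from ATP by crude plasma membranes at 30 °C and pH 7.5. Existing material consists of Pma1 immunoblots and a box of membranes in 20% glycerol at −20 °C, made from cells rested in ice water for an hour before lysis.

1. Start new cultures, harvest without the water rest and assay the membranes that day. This step matters most. Expect glucose starvation to cost about four fifths of the activity and frozen storage about half, glycerol notwithstanding. The boxed samples may therefore have none detectable, however good their blots look.

2. Reserve portions for gels and protein assays first, so that they can be frozen separately.

3. Incubate 10 µg for 60 minutes with no inhibitor, 400 µM vanadate or 40 µM oligomycin, in replicate. Vanadate alone misleads because everything it inhibits in a depleted sample can be oligomycin-sensitive background.

4. Use 0–100 nmol standards, including several below 10, so that weak signals are readable.

5. Subtract the oligomycin-sensitive rate from the vanadate-sensitive rate to isolate Pma1. Oligomycin-resistant transporter variants invalidate this correction.

6. Test boxed samples beside fresh, unstarved parent membranes, which show that the assay works. Record corrected values within replicate scatter as undetectable.

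7. Compare fresh and thawed halves of one preparation before adopting any storage method, because these estimates cover few conditions.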